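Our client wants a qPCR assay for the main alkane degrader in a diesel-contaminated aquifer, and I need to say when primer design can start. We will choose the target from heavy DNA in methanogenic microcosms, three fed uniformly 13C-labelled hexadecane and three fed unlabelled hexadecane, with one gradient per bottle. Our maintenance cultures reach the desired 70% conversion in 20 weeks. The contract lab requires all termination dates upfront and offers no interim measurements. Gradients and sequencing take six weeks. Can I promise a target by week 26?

Quote week 40, and warn that it could slip to about week 46. Week 26 assumes that the labelled microcosms will keep your maintenance schedule. Uniformly labelled hexadecane can hold a methanogenic culture back by a month or two, which the small textbook isotope effect would never predict. If you stop too soon, the true degrader may hardly appear in heavy DNA, and differences in growth stage could point your assay at the wrong organism.

Order single control terminations at weeks 18, 20 and 23, and single labelled terminations at weeks 21, 28 and 34. This sacrifices replication on one date, but covers anything from no lag to a substantial one. The delay is too thinly documented to predict for your aquifer, which is why I would leave room for up to 40 weeks of incubation.

Have methane or residual hexadecane measured at every termination, before DNA extraction. Select the labelled bottle nearest 70% conversion and the control that best matches it. Design primers for organisms enriched in that labelled bottle's heavy fractions relative to the control. Distrust any that appear only after the alkane is exhausted, since they may be cross-feeders.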